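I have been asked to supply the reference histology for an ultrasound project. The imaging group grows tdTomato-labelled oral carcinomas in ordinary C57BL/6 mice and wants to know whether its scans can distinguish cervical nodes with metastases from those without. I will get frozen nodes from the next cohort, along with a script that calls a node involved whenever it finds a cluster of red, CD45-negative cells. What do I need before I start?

My reference could itself be wrong. These mice make antibodies, and tumour-derived tdTomato can collect on follicular dendritic cells without any metastasis. Those cells are CD45-negative and interconnected, so the script would accept them.

I'll add CD21/35 to reveal their networks and IgD to outline follicles, discard red signal tracing those networks, and count only intact, nucleated, reporter-filled cells. I'll also request nodes from size-matched primaries so growth doesn't confound comparisons. The evidence comes from one mammary model, so I'll check the overlap in our first sections.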